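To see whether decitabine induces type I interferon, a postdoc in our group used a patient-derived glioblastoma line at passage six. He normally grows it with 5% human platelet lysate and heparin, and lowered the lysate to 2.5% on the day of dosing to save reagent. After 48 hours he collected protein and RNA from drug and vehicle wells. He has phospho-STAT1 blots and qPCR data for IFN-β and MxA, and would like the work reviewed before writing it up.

He should repeat the experiment in cells adapted to fetal bovine serum (FBS), after checking their resting signal against cells kept in lysate. Platelet lysate alone can activate IRF3, STAT1 and STAT2 in glioblastoma cells, and dropping to 2.5% does not reliably silence them. His vehicle wells may thus represent an ongoing interferon response. Dividing by that background could understate the drug's effect, or priming could inflate it. His present samples cannot distinguish these possibilities.

The repeat should start from an early vial, since growth in lysate can decline by around passage five. He should thaw it as usual and divide it at the first passage between lysate medium and heparin-free 10% FBS. Two or three passages is a sensible first allowance, though the true recovery time is unknown.

The decisive measurement uses no drug. He should seed equal densities in FBS, FBS with heparin, and lysate, then harvest at 48 hours from three independent cultures. He needs blots for phospho-STAT1, total STAT1 and a loading control, plus IFN-β and MxA qPCR. All 2^(−ΔΔCt) values must use the FBS vehicle as calibrator, because calibrating within each medium makes any shift disappear.

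Decitabine can go back on once the FBS signal is low and steady from passage to passage. By then he should also have shown that interferon lifts phospho-STAT1 and MxA, and that transfected poly(I:C) induces IFN-β. If the signal will not settle, he should wait more passages or find cells never exposed to lysate. He should bank the adapted cells and run drug and matched solvent in one FBS lot.

The concern rests on a single line and a single lysate product used with heparin, so its size in his cells is unknown. Equally low baselines and similar responses in both media would justify keeping lysate.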